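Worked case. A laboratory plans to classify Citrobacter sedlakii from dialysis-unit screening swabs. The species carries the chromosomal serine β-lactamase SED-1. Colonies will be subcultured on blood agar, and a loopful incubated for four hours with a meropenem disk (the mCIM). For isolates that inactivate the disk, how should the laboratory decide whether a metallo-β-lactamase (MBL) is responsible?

Begin with the source of activity, a thick suspension able to grow. Sheer numbers can compensate for slow catalysis, so a treatment that checks growth may be mistaken for one that stops catalysis. Simply adding EDTA invites this confusion. SED-1 probably accounts for some disk inactivation, and EDTA with meropenem may suppress susceptible cells, giving a false MBL call. The evidence is limited.

Obtain carbapenem MICs and carbapenemase PCR, but maintain precautions until inhibitor tests or sequencing are complete, because MICs and PCR can both miss true MBLs. Repeat the mCIM with imipenem and imipenem-relebactam, where zone recovery supports a serine enzyme. Test EDTA without growth by incubating a 10 µL loopful and a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plating the disks. Judge both tests against known serine and MBL controls, since this much EDTA probably enlarges zones by itself.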